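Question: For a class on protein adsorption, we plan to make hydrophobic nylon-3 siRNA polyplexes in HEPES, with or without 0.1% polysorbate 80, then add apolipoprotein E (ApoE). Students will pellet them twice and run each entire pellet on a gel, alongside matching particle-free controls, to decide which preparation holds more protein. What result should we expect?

Best answer: Free ApoE carrying over into the pellet is the obvious worry, but your particle-free controls would expose it.

What catches my eye is that a delivery vehicle is being scored at the loading stage. Such scores overrate vehicles that fail further along. Indeed, polysorbate can block these polyplexes from entering cells despite improved ApoE binding, so anyone wanting transfection should add ApoE directly.

However, that only corrupts a conclusion about delivery. Your students are asking how much protein sticks in buffer, and every pellet ends up on the gel. The precoated particles could be useless on cells without changing the answer.

Expect ApoE in both preparations, with a stronger band after polysorbate. Go ahead with both spins, at 12,500 g for 10 minutes each, and compare the lanes beside an ApoE standard.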